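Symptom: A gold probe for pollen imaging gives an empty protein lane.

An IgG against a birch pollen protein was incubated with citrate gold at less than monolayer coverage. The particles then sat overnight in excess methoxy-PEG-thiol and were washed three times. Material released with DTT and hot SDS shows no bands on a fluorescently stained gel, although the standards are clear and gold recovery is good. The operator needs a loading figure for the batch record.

The antibody faced a night of excess thiol without an anchor. That can remove adsorbed protein, probably by displacement, even at low coverage. Report this batch as below the limit set by your faintest standard.

Remake it by reacting IgG with 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate (pH 8.6, overnight, 4 °C). Incubate the product with bare gold for two hours, then backfill. About half should remain attached. Because the loss is not seen in every laboratory, confirm it by assaying the original recipe's supernatants before and after backfilling.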